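A hasty reader, seeing that a death gene has removed nearly all targeted neurons from an adult fly, would conclude that they were absent during development. Yet killing and clearance take days. Much material lingers while neighbouring neurons grow, possibly still supplying contact cues and softening the effect of removal.

In general, an intervention credited with more coverage than it has will look weaker than it is.

**Worked case**

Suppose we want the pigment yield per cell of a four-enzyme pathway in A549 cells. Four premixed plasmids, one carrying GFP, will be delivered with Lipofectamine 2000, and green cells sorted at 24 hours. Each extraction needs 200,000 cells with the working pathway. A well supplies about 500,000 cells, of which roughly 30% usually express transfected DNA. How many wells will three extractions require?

It is tempting to budget 150,000 cells per well and prepare four wells. But GFP, like the adult fly, is indirect evidence of coverage. Green cells missing an enzyme correspond to the surviving neurons, and would make the pathway seem unproductive. The fly remedy of starting earlier addresses a delay, whereas the cause here is unknown.

Although lipofected cells receive thousands of plasmid copies, only about a third of expressers detectably express all four plasmids, and extra DNA does not raise this share. Give each plasmid its own reporter, outside any channel where the pigment fluoresces. Set thresholds with controls omitting one plasmid each, and sort quadruple-positive cells. Expect about 50,000 per well, so three extractions need twelve wells before sorting losses. Confirm that yield in a pilot before fixing the number.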